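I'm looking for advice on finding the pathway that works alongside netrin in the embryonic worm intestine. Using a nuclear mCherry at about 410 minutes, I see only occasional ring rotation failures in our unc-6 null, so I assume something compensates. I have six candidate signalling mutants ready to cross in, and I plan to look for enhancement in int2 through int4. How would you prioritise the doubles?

There may be very little left to enhance. Loss of unc-6 almost always stops int3 and int4 from rotating, but nuclei can still end up dorsal and ventral inside the unturned cells. Your apparent compensation probably comes from the marker.

Hold the crosses and remeasure the single mutant beside wild type, with intestinal and ubiquitous membrane reporters in two colours. Start before 340 minutes, take stacks roughly eight minutes apart, and score transverse views at 395–440 minutes. Draw a line from the ventral neurons to the hypodermis separating the dorsal muscles. If both cell boundaries stay near it, the ring is unrotated. Rotation requires both to move the same way until one cell is dorsal and the other ventral. Follow the cell that started on the right, which normally goes dorsally. Expect roughly a third of mutant int2 rings to turn, mostly in reverse.

If int3 and int4 already fail almost completely, they cannot reveal enhancement. Score your six candidates singly in the same way, then choose doubles from those with real defects.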